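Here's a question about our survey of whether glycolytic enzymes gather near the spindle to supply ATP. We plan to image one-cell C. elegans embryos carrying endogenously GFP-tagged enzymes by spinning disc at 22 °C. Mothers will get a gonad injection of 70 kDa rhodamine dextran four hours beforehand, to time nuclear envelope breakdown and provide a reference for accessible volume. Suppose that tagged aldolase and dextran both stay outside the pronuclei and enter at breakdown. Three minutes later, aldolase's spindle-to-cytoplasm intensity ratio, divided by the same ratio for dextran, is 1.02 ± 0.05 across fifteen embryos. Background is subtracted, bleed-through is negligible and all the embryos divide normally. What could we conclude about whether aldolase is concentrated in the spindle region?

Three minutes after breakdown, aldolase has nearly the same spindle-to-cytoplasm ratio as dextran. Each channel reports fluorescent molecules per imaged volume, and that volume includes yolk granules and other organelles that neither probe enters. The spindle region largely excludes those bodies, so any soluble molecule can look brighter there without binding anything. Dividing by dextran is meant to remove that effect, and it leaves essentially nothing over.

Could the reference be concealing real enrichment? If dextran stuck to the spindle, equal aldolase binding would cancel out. That would need no great coincidence if whatever held them there were fairly unselective. The correction works only if dextran has the same concentration in spindle fluid as in the rest of the cytosol, and none of the controls establishes this. Clean channels and normal divisions would look the same either way.

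Logic therefore leaves the reference unvalidated, without showing that it fails. The further point comes from a small body of experimental evidence on tracers in the early worm embryo. Dextran tends to build up in the spindle region once the envelope opens, and changing its size does not cure this. Polyethylene glycol does not build up in that way, so I would not put dextran's excess down to missing organelles. Why the polymers differ is unresolved.

My reading is that aldolase may well be concentrated in the spindle region, to about the same degree as dextran, with the division hiding it. I would look at each channel's own spindle-to-cytoplasm ratio, then use fluorescent polyethylene glycol as the volume reference to measure any excess. I am confident that these data cannot exclude enrichment, although they establish neither its size nor any specific recruitment to supply ATP.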